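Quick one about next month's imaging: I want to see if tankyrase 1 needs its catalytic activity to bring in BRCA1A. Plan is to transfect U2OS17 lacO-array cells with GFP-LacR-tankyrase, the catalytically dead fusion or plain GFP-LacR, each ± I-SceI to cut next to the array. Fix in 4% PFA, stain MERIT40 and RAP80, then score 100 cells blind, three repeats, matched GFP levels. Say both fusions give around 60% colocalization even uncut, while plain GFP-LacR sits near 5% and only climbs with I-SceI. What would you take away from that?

The first thing I'd consider is whether the array itself recruits BRCA1A, since LacR-bound repeats can stall replication and attract damage factors. Your plain GFP-LacR control addresses that: it gives only 5% uncut, and its rise with I-SceI shows that you can detect damage-driven recruitment. The fusions would have to cause a great deal of extra damage, independently of catalysis, to reach 60%. Direct binding is much more likely, because MERIT40 has motifs that bind tankyrase's ankyrin repeats, which remain intact in your mutant.

The other possibility is that the dead fusion recruits active endogenous tankyrase through its SAM domain. That can happen, but the endogenous enzyme would have to compensate fully for a large excess of dead protein at the array. With a binding mechanism already available, I wouldn't favour that explanation. Adding a tankyrase 1/2 inhibitor such as XAV939 would test it if you want to claim that no tankyrase activity is involved at all.

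I'd take away that tethered tankyrase 1 is sufficient to recruit MERIT40 and RAP80 without an induced break, and does not need its own catalytic activity to do so. That supports a scaffolding role in bringing in BRCA1A. It doesn't establish that endogenous tankyrase is required at natural breaks, or that catalysis is dispensable for later repair, and equal percentages of positive cells could conceal a difference in the amount recruited, which you can check from spot intensities in the same images.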